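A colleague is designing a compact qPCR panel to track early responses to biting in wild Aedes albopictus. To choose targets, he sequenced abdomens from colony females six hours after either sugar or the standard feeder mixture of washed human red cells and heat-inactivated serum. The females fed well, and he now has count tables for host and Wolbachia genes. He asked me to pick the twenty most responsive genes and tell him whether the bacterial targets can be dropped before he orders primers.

I advised him to delay the order. Wild females drink unheated blood, whereas his ranking describes a processed meal. Heating disables components that stay active in the midgut, and it can shift hundreds of host genes and erase an early Wolbachia rise. He could therefore discard useful targets, and no reanalysis can supply the missing unheated group. I recommended these steps.

1. Confirm that the colony carries Wolbachia.
2. Obtain serum or plasma that has never been heated, and split each donor's supply. Heat half at 56°C for 30 minutes, and keep the rest fresh or promptly frozen.
3. Mix each portion 1:1 with the same washed cells. Record any anticoagulant, since EDTA inhibits complement, and check activity by hemolysis assay.
4. Feed sugar and both meals in parallel, because adding a group to the old run would confound meal with batch. Start with at least four pools of five abdomens each, and adjust using pilot variance. Sample at six hours and preferably later.
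5. Deplete ribosomal RNA, since poly(A) selection loses bacterial transcripts. Allow for bacterial reads being only about one in a thousand. Calculate abundance as Wolbachia reads divided by host-mapped reads, multiplied by one million.
6. Estimate all three contrasts with confidence intervals. Choose the panel from unheated versus sugar, which best approximates biting. Use unheated versus heated to identify targets sensitive to heating. Heated versus sugar describes only the feeder mixture.
7. Verify the candidates by RT-qPCR. For Wolbachia, calculate 2^−ΔCt, where ΔCt is the groEL Ct minus that of a stable reference such as RP49. Add DNA qPCR to distinguish more bacteria from more transcription.

The evidence for this heating effect covers one population at one time point, and complement is an unproven cause. His own unheated comparison should therefore decide whether the bacterial targets stay.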